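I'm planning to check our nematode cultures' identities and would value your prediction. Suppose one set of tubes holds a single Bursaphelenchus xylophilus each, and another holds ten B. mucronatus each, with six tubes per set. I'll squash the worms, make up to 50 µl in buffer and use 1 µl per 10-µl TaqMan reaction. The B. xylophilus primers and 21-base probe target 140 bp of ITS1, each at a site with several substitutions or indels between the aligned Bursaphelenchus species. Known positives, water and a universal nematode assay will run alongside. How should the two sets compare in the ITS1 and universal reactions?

Each reaction receives one fiftieth of a crude squash, so template supply is the first consideration. A worm has roughly a thousand nuclei, each carrying many ribosomal repeats, giving a rough estimate of hundreds to thousands of ITS1 copies per reaction. Even incomplete release should suffice, provided the cuticle is actually broken. Worm material and buffer could inhibit amplification, particularly with ten worms, but the tissue mass is tiny and the extract is diluted another tenfold in the reaction. An ordinary low-EDTA, PCR-compatible buffer should be harmless, and the universal assay would expose a failed extract.

Cross-reaction with the more abundant B. mucronatus DNA would require both primers to extend and the probe to bind despite several differences at each site. A tenfold template excess is worth only about 3.3 cycles, far too little to overcome that combined discrimination.

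All six B. xylophilus tubes should therefore give clear ITS1 curves, while all six B. mucronatus tubes should remain negative. Both sets should amplify in the universal assay, with B. mucronatus crossing threshold roughly three cycles earlier, subject to worm stage, ribosomal copy number and squashing efficiency. Known positives should amplify and water should stay flat. This pattern would confirm the B. xylophilus identity and show that the other tubes contain amplifiable nematode DNA without detectable B. xylophilus, although it would not itself identify them as B. mucronatus.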